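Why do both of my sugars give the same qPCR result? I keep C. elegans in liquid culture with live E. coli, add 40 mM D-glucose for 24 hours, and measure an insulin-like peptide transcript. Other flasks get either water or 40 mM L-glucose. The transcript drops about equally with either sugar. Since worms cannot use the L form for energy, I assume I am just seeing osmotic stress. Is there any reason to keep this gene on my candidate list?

Rerun the experiment with a 40 mM sorbitol flask beside the other three in every replicate, and keep the gene until you have done so. L-glucose tests whether the sugar has to be metabolized. It is still as chemically reactive as D-glucose and can trigger the same response, so using it as your only osmotic control could make you discard a real hit.

Using ΔCt values from independent cultures, calculate three differences with confidence intervals. Sorbitol minus water estimates the osmotic part, L-glucose minus sorbitol estimates the nonosmotic part common to both sugars, and D-glucose minus L-glucose estimates the part unique to the D form. This assumes that effects add on the Ct scale.

If sorbitol lowers the transcript just as much, your osmotic explanation is probably right. If it stays near water and both sugars differ directly from it, you have evidence for a glucose response independent of metabolism. A nonsignificant sorbitol result is insufficient on its own.

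Your E. coli can consume both sorbitol and D-glucose, so confirm all four treatments with killed bacteria. If sorbitol is ambiguous, add a chemically unrelated osmolyte.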